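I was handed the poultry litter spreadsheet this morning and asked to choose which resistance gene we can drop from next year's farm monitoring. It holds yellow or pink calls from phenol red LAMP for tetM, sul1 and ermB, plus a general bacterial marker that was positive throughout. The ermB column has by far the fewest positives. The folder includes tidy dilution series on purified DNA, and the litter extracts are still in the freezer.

Dropping ermB looks easy, but that ranking assumes all three assays reveal their genes about equally well in litter. Pink only tells me that the pH stayed high. A sluggish reaction could have made DNA without enough acid to show it, and that can happen to a single primer set. Neither the bacterial marker nor the clean dilution series settles this.

I'll therefore start by running qPCR on the colour-negative extracts for all three genes, since none is validated in litter.

I also need litter that is negative for each gene, spiked with control material in replicate tenfold steps and extracted as usual. For each level I'll compare the colour, a gel of that tube, and qPCR, opening tubes in another room. Ladders from pink tubes would implicate the indicator, while qPCR-only detections would suggest weaker amplification.

For each gene, sensitivity is the number positive by both tests divided by all qPCR positives, and I'll attach a confidence interval. It may turn out that ermB really is rare, but I'll base my recommendation on the confirmed calls.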